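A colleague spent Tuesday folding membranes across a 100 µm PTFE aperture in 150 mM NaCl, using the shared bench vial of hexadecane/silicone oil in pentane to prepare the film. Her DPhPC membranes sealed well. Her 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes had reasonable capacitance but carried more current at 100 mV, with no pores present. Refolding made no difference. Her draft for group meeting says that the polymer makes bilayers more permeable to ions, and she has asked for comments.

The conclusion is premature because of what was in the shared vial. These hybrids are reported to leak with silicone oil in the pretreatment and to seal with hexadecane alone. DPhPC accepts either, so her good control does not clear the oil. Nor does refolding, since every new membrane rested on the same residue.

She should start again with a fresh film and a chamber free of silicone, apply 4% v/v hexadecane in pentane, and leave it for two minutes. Once each membrane has settled for five to ten minutes, she should confirm its capacitance and calculate G = [I(V) − I(0)]/V. Less than 0.1 nS, or 10 pA at 100 mV, is a reasonable seal.

The reported effect has no stated size or mechanism, so she needs her own check. She should make several independent membranes for all four pairings of composition and pretreatment. If only the hybrid with silicone oil conducts excessively, her slide should describe an incompatibility. If hybrids also leak on clean hexadecane, the blend itself deserves investigation.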